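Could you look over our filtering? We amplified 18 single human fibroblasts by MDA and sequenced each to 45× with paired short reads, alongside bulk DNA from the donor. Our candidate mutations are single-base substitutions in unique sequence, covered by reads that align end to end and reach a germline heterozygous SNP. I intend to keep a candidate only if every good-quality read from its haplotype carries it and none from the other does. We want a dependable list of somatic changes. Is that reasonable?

Yes, keep your rule. Perfect agreement becomes too much to ask when the variant is a deletion. An aligner can misplace or wrongly clip a read at the junction, so that a molecule carrying the deletion appears to be reference. In that setting you would forgive one such read on the affected haplotype. Your candidates are substitutions in uniquely placed, fully aligned reads, so there is no junction to mishandle. Loosening the rule would mainly let in amplification errors.

Proceed in the usual way.

1. Take the heterozygous SNPs from the bulk, and apply your normal base and mapping quality filters.
2. Require at least two mutant reads linked to one SNP allele, with no reference reads on that haplotype and no mutant reads on the other.
3. Remove variants present in the bulk, along with sites where it is too thinly covered to judge.
4. Set each cell's minimum support from how its candidate rate declines as support grows, since some amplification errors link perfectly too.

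If you later report mutations per genome, correct for the fraction you could phase.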